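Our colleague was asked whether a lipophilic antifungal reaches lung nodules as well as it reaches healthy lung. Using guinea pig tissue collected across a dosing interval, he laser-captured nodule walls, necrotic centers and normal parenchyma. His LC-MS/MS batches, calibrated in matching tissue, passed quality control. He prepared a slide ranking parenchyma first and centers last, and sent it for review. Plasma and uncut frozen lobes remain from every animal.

Before ranking anything, he should measure conventional homogenates from those same animals and time points. Microdissection can miss most of a drug, and it can miss several times more in one tissue than another. Passing quality control does not exclude this, since spiked samples bypass sectioning and dissection and do not test the release of tissue-bound drug. His order could be backwards. We recommend these steps.

1. Dissect parenchyma and cellular nodules by hand, removing adherent lung from the nodules. Homogenize and assay each separately.
2. Check how stable the drug is in each matrix under the actual handling conditions, and keep further work at room temperature brief.
3. Calculate captured concentration / homogenate concentration for every animal and tissue. Take each tissue's geometric mean as its relative recovery, f, with a confidence interval.
4. Since he has a time course, refine f by fitting both sample types to dC/dt = k × (R × Cplasma − C). Here C is the tissue concentration, k the equilibration rate constant and R the tissue-to-plasma coefficient. The prediction is C for homogenates and f × C for captured samples.
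5. Divide captured values by their own tissue's f. The nodule-to-lung ratio becomes the raw ratio × f(lung) / f(nodule), with uncertainty from both factors.
6. Give necrotic centers the nodule factor if they cannot be isolated by hand. Declare that assumption, and see whether other plausible values alter the ranking.
7. Graph both sample types by tissue and time, with and without correction. A remaining systematic gap suggests that one constant per tissue is insufficient. Mark every scaled value on the slide.

Whole nodules and captured walls differ anatomically, so the reference is approximate. Evidence on the size of these losses is also narrow, and their cause is unsettled. If his two methods agree, he needs no correction.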